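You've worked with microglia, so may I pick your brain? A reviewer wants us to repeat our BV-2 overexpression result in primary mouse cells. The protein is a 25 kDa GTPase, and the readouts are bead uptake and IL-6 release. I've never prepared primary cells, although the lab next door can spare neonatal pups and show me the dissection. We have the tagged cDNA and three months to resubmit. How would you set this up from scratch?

I don't have bench experience of my own, but I'd use AAV-DJ on microglia shaken off mixed glial cultures, with lentivirus as a backup. This standard capsid can express within two days with little activation, though results vary between labs, so pilot both. Plasmid transfection kills or activates microglia, compromising both readouts.

Start the vectors this week. Put your cDNA under CBh for single-stranded AAV, or EF1a or PGK for lentivirus, with a GFP marker, keeping the tag and any 2A remnant off the C terminus if the GTPase is prenylated. Order purified, titered virus and matched GFP controls, and check your animal and biosafety approvals.

Meanwhile, practice on P0 to P3 pups. Remove the meninges, dissociate the cortices, and seed two or three brains per poly-D-lysine-coated T75 in DMEM with 10% heat-inactivated FBS. Change the medium the next day, then every three or four days. Around day 14, shake at 180 rpm for one to two hours, expecting a few hundred thousand microglia per flask. Plate 20,000 to 30,000 per well in 96-well plates with half conditioned medium and 10 ng/mL CSF1.

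Add AAV-DJ the next day, piloting 5 × 10^4 genomes per cell and threefold either side, and assay two days later. For lentivirus, transduce the mixed flask overnight around day 8 without polybrene, piloting MOIs of 1, 3 and 10, and rest the cells for 48 hours after plating. Check Iba1 purity and overexpression, which may be modest with AAV, aiming for mostly positive cells because IL-6 is a bulk readout.

Compare untransduced, control virus and GTPase cells, which reveals any activation by the vector. Measure IL-6 by ELISA with and without LPS, starting at 10 ng/mL for 6 to 24 hours, and normalize to cell number. In separate wells, give red beads for 30 to 60 minutes and image uptake in GFP-positive cells, using cytochalasin D to estimate surface binding.

Allow a month for virus and practice, three weeks for the pilot, and a month for three or four overlapping preparations, each counting as one replicate. Book those litters now. If both vectors transduce poorly or raise baseline IL-6, switch to nucleoside-modified mRNA and assay about a day later.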